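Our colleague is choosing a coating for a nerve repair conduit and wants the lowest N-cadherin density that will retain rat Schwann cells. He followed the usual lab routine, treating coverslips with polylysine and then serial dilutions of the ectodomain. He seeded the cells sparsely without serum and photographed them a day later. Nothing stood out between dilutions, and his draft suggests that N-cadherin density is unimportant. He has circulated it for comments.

The conclusion is premature, because the design never establishes that the cells needed the coating. Glass can support considerable attachment within a day, even with few cells and no serum. Proteins deposited by the cells are the likely reason, although that is an inference. Such a baseline can make an active molecule look inert, and dropping the polylysine will not remove it. A strong response to laminin would not settle the matter either, since powerful promoters can show above the background.

Findings elsewhere are mixed, so he should first see how well his Schwann cells hold on untreated glass. The essential revision is then to leave them nothing to grip except N-cadherin at a known density.

1. He should obtain hexagonal patterns of roughly 5 nm gold dots, prepared on glass by block copolymer micelle nanolithography, and examine each batch in the electron microscope.
2. He should select spacings running from around native membrane density to loss of attachment, perhaps 30, 55, 70, 85 and 140 nm. Taking one molecule per dot, density is 1.155 × 10⁶/d² per µm² for d in nanometers, or about 1,300 to 60 here.
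3. The remaining glass must be passivated with polyethylene glycol (PEG) silane. Otherwise the original problem persists between the dots.
4. The gold should receive a thiol-nitrilotriacetic acid linker, followed by nickel.
5. Ectodomain, oriented by a membrane-proximal His tag, should be applied at 1 µg/mL in PBS overnight at 4°C. Five washes of 15 minutes precede plating.

I would accept the new data once PEG-only glass holds virtually no cells, immunostaining and cells respect the pattern boundary, and bare glass and laminin have been run in parallel. Cell number and process length need separate plots, with extra spacings near any threshold or dip. The draft should also acknowledge that patterning alters orientation and uniformity, so a changed response would not prove that shed proteins were responsible.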